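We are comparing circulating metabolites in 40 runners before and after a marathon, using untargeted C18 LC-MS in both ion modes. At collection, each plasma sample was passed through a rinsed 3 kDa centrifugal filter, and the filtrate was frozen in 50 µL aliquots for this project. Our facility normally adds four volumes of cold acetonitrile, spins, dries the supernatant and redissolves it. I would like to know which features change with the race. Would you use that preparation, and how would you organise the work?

Yes, use the facility's preparation as it stands.

With whole serum or plasma, I would consider bringing the sample to 1% formic acid before adding acetonitrile. That can strengthen signals and improve repeatability, probably by releasing metabolites from carrier proteins that would otherwise drag them into the pellet. Your samples, however, have been through a 3 kDa filter. Albumin and the other carriers stayed above the membrane, along with whatever was bound to them. Acid cannot release material that is no longer in the tube, so there is no reason to add that step.

1. Thaw the aliquots on ice in random order, keeping each runner's two samples in the same batch.
2. Combine a little of every filtrate, using spare aliquots, to make a quality control pool. Prepare water blanks too, ideally including water passed through the same type of rinsed filter.
3. Add 200 µL of cold acetonitrile containing your internal standards to each 50 µL sample, and vortex for 30 seconds.
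4. Chill for 30 minutes and spin at 16,000 × g for 15 minutes at 4 °C. Expect little or no pellet.
5. Dry equal volumes of supernatant and redissolve them in a fixed volume of your starting mobile phase. Process the pools and blanks alongside.
6. Condition the column with pool injections, then run the samples in random order in each polarity, with a pool injection after every eight or so.
7. Remove features that are prominent in the blanks. Calculate the pool's coefficient of variation for each remaining feature as 100 × standard deviation / mean, and drop those above 30%.
8. Compare log intensities within runners using paired tests, and control the false discovery rate.

Report the findings as changes in the ultrafilterable fraction of plasma. Strongly bound compounds, such as long-chain fatty acids, will be scarce in these filtrates whichever extraction you use.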